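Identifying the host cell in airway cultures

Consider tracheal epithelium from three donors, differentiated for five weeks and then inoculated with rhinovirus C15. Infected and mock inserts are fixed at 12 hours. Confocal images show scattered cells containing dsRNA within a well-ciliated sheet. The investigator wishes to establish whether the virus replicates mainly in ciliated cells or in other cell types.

Identity should be read from nuclear FOXJ1. By this time, infected ciliated cells may have lost their apical acetylated α-tubulin, so a count of visible cilia assigns them to the wrong class. Co-stain for both markers and dsRNA, score FOXJ1-positive cells as ciliated, and describe their cilia separately. Because laboratories differ on this effect, confirm it locally. Tufted infected cells should retain FOXJ1, and FOXJ1-positive cells should lack tufts more often when infected than in neighboring or mock epithelium, where bare cells may simply be immature.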